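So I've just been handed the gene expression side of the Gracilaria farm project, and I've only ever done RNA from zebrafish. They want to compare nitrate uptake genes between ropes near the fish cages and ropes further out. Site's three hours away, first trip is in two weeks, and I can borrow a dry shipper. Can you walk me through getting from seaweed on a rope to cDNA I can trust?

I'd freeze tips on the boat, extract with a standard guanidine and silica column plant RNA kit, and treat with DNase before reverse transcription. Despite the agar, this tends to give more RNA, in better condition, than CTAB or specialist polysaccharide kits, probably because it stops RNases quickly with little handling. Species and season can matter, so practise in triplicate on fresh Gracilaria this week, ideally the farm's.

- Charge the shipper with liquid nitrogen at least a day ahead, and bring labelled cryovials.
- Aim for six ropes per zone and three thalli per rope, treating ropes as replicates. Match depth and alternate zones within a short time window, because nitrate genes follow the light cycle.
- Take clean 2 to 3 cm tips, rinse in local seawater, blot and freeze within a couple of minutes. Collect duplicates and store at −80 °C.
- Grind 100 mg to a fine powder under liquid nitrogen and vortex in lysis buffer for one minute before it can thaw. Mix both zones in every batch.
- Spin at 15,000 g for five minutes at room temperature and take only the clear supernatant. Add ethanol, bind, wash and elute as the kit directs.
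- After DNase, look for 260/280 near 2, 260/230 above about 1.8 and crisp rRNA bands. Ratios can mislead in dilute extracts, and plastid rRNA adds bands and can lower RIN.
- Reverse transcribe 500 ng with random hexamers plus oligo(dT). Include no-RT controls, since red algal genes have few introns for primers to span.

Check inhibition with an RNA dilution series through RT and qPCR, aim for primer efficiencies of 90 to 110%, and test four or five reference genes to keep the steadiest two or three.

If lysates turn gelatinous or columns clog, halve the tissue. If the practice run still fails, try 10 minutes at 65 °C in 1 mL of CTAB buffer (2% CTAB, 2% PVP, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA, 2% fresh β-mercaptoethanol). Extract twice with chloroform, precipitate overnight in 2 M LiCl at 4 °C, spin cold for 30 minutes and wash with 70% ethanol. RNAlater is a fallback if the shipper falls through.

Take filtered water for nitrate and ammonium at each rope, too. Cages mainly release ammonium, which can suppress nitrate uptake genes, so expression may be lower there.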